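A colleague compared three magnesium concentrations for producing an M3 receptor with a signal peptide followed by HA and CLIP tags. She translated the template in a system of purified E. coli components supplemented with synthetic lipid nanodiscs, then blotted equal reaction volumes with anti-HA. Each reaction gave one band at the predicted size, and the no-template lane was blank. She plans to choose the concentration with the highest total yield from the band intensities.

Purified bacterial translation components and synthetic nanodiscs provide no secretory pathway or N-glycosylation machinery. Anti-HA can undercount receptors tagged this way in mammalian cells, where the mature, glycosylated form may escape detection and totals call for anti-SNAP/CLIP. Her reactions cannot make that form, so anti-HA is suitable and a tunicamycin control would tell her nothing.

She should proceed as planned, subtracting local background, keeping signals within the linear range and comparing intensity per reaction volume across replicates. The strongest full-length band identifies the best magnesium concentration for total yield.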